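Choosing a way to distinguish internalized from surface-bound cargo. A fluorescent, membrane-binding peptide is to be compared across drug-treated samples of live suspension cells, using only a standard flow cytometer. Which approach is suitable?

Use trypan blue quenching if the label is green. Split each washed sample and read one half directly and the other immediately after adding about 0.1% trypan blue. The remaining signal estimates internalized peptide, and the difference estimates surface binding. Gate out dead cells, which fluoresce red with trypan blue. If a drug plus peptide gives more of these than either alone, lower the peptide dose before comparing uptake, since added membrane damage could mask inhibition.

Check quenching on cells labelled on ice, which should fall close to background unless the peptide crosses membranes directly. Alexa Fluor 488 is preferable to fluorescein, which dims in acidic endosomes and so responds to drugs that alter their pH.

For other colours or incomplete quenching, strip the surface with trypsin for about ten minutes at 37 °C, provided the peptide is cleavable. Heparin washes also help with cationic peptides.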